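When you compare T cell receptors (TCRs) by CD69 induction, equal responses after overnight coculture at a single dose are unsafe evidence of equal ligand sensitivity. In a TCR-transduced T cell line, receptors that differ about tenfold in early sensitivity can look identical at 20 hours, at a dose that separates them at 4 hours.

Read CD69 at about 4 hours, which exposes the difference without extra reagents. Treat that time as a starting value. The following is a workable protocol for MR1-reactive receptors.

1. Express each receptor in a TCR-knockout T cell line, and check surface CD3 and MR1 tetramer binding.
2. Treat B-cell-derived presenting cells with the ligand 5-OP-RU, titrated from 0.0001 to 1 nM.
3. Coculture 100,000 T cells with 50,000 presenting cells in triplicate for 4 hours. Include TCR-knockout cells as a negative control.
4. In parallel, stimulate 250,000 T cells per well for 4 hours on plates coated overnight at 4 °C with anti-CD3 (OKT3, 1:100) and washed three times. This bypasses ligand recognition, so similar responses exclude a general signalling defect.
5. Wash the cells in PBS and stain for CD20, CD69 and CD3ε, each at 1:300. Gate on live, single, CD20-negative cells to exclude the presenting cells.
6. Compare the ligand doses that give equal CD69 mean fluorescence intensity.

The early gap reflects receptor signalling and also shows in CD3ζ phosphorylation within minutes. Why it disappears overnight is untested. One possible explanation is that CD69 accumulates to a plateau, letting the weaker receptor catch up. Alternatively, only saturating doses may hide the gap, in which case an overnight titration would also reveal it. Reading early works under either explanation.

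The effect is established for one MR1-reactive αβ and γδ receptor pair in Jurkat cells cocultured with C1R cells, with overnight convergence at 1 nM ligand. Other receptor pairs, peptide–MHC ligands, primary cells and cytokine readouts are untested, so assume that a late match there leaves sensitivity unresolved. An overnight assay still tells you whether a receptor responds at all.

For a different system, titrate on duplicate plates, read them at 4 and 20 hours, and use a time and subsaturating doses at which the curves separate. If neither time separates them, sample earlier or measure CD3ζ phosphorylation before calling the receptors equal.

By default, compare receptor sensitivity by reading CD69 at about 4 hours across a ligand titration, with a time-matched anti-CD3 control.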